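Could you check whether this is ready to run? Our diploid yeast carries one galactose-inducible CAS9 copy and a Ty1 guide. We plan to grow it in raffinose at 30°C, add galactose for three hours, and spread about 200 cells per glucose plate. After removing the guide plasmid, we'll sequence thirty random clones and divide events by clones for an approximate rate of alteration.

You are judging a damaging treatment from the colonies it leaves, so I checked whether those could be a selected minority. For that to happen, the damage has to kill or hold back enough ordinary cells for the ones that escape it to take over.

Days on galactose do this. About one cell in a thousand survives, usually having lost CAS9, probably through the cutting itself. Such survivors still carry about three alterations, much like briefly induced cells, but their time under attack is unknown, so they can't supply a rate.

Your induction ends after three hours, and colonies form on glucose. Under those conditions, expect three quarters or more to survive, leaving rare escapers no opening to dominate. Your plating density is suitable, and events divided by clones is the usual estimate, taking them to arise in one division. Run it as written.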